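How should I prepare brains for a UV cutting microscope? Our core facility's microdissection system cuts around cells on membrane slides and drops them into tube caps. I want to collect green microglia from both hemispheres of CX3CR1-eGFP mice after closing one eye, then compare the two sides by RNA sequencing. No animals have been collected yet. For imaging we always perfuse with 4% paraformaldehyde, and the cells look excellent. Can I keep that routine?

Your reads will come from the little RNA left in cells that you can still recognize on a dry slide, whichever laser removes them. Paraformaldehyde keeps the cells bright but crosslinks their contents, lowering RNA yield and quality. Freezing straight after dissection protects RNA but usually leaves soluble eGFP hard to see.

You can drop the fixative if you get sucrose into the brain before freezing. Run 20 ml of PBS through the mouse, followed by 20 ml of 20% sucrose in PBS. Keep the brain overnight in refrigerated 30% sucrose in PBS, freeze it in isopentane at −40 °C and store it at −80 °C. Despite the soak, RNA integrity numbers above 8 are attainable.

Section at 8 µm. Take slides directly from the freezer through 70%, 95%, 100% and 100% ethanol for a minute apiece, then two five-minute xylene baths, and vacuum-dry for at least an hour.

Experience with this is limited and comes from infrared capture on glass. Check that your membrane tolerates xylene, that dried cells stand out against its background, and that leftover tissue gives intact RNA. Consider fixation or rapid immunolabelling only if that pilot fails.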